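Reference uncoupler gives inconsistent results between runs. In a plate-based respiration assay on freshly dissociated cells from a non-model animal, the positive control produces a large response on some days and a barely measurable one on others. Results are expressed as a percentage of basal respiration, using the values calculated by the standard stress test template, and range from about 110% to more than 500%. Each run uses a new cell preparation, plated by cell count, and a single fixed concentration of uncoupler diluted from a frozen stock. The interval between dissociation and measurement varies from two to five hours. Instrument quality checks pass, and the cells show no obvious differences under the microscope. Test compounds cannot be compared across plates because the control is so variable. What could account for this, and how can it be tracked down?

My first suspect is the percentage itself. The template subtracts non-mitochondrial respiration from both maximal and basal rates, so a small, uncertain basal value makes the ratio swing widely. For example, with a baseline of 30 and an uncoupled rate of 50, a non-mitochondrial rate of 10 gives 200%, whereas 25 gives 500%. That can explain inflated values, but days with almost no rise in the raw trace point to the cells or the dose.

Start with your existing runs. Plot absolute baseline, uncoupled and post-inhibitor rates against the reported percentage and time since dissociation. If high percentages coincide with tiny corrected basal rates, the denominator is responsible. Plate more cells, and check that the inhibitors give a stable floor in this species, titrating them if necessary. If stocks that work on mammalian cells barely lower respiration in yours, as can happen with intact Echinococcus multilocularis germinal layer cells, the remainder can't be assumed to be non-mitochondrial. In that case, skip the subtraction and use each well's fractional rise over its rate just before the uncoupler, provided that rate is well above background.

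If the uncoupled rate falls with the delay, the preparation is running down, which can happen without visible change. Fix the interval at about two hours, standardise digestion, plate by viable count, and use medium with suitable substrates at the animal's osmolarity and temperature. Running one preparation at two and five hours will test this directly.

The other strong candidate is the fixed dose. Uncouplers have a narrow optimum, above which they inhibit respiration, and it shifts with cell number and any serum or albumin carried over. If you use FCCP, titrate about 0.25 to 4 µM on two or three preparations, using fresh single-use aliquots and comparing your old stock alongside. Include wells without oligomycin, which can depress the subsequent maximum. If the optimum moves, routinely inject stepwise doses and take the highest rate, or try BAM15, which usually has a wider working range.

For comparing compounds, put vehicle and reference wells on every plate, report absolute changes per viable cell, and treat preparation as a block in the analysis. Your existing plates may be recoverable that way, although a negative result is uninformative where the control failed.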